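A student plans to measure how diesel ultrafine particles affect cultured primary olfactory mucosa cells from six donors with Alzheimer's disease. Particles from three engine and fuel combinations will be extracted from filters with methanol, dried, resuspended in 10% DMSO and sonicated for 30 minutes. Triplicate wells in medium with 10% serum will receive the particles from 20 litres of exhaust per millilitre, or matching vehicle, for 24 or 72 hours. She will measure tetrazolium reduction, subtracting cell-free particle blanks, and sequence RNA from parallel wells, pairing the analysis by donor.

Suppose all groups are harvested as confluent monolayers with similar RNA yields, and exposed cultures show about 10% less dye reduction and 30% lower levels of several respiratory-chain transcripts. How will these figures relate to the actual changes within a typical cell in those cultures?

The straightforward reading is that exposed cells reduce slightly less dye and carry about 30% less of those respiratory-chain transcripts than vehicle-treated cells from the same donor.

Both measurements come from whole wells, so it is worth asking whether the particles killed cells. Fewer cells would reduce less dye, and a large dying population could distort the RNA profile. For death to explain a 30% fall, however, roughly a third of the sampled RNA would have to come from cells that had lost those transcripts entirely, or a population unusually rich in them would have to disappear. Simply losing some cells would not do it, because sequencing counts are normalised to the library.

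The cultures give no sign of damage on that scale. Dying adherent cells generally round up, detach and lose their RNA, yet every group remains confluent and yields similar amounts. Dye reduction is also still about 90% of control, which fits poorly with extensive killing. A difference of a few percent in cell number could go unnoticed and makes the 10% figure approximate, but it could not produce the transcript change. The matched vehicle accounts for DMSO, and the cell-free blanks account for the particles' own contribution to the signal.

The figures can therefore be taken as reasonable estimates of the average changes in living cells: a small decline, around 10%, in reducing activity and a decline of around 30% in the relative abundance of the affected transcripts. The two percentages need not match, because respiratory proteins turn over more slowly than their messages and tetrazolium reduction draws on NAD(P)H from several pathways. Together they describe a modest, sublethal response to the particles.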